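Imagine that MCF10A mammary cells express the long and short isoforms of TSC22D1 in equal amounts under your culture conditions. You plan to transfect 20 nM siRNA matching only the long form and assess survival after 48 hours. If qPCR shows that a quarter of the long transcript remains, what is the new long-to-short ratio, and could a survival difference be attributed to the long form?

Start with what the assay records. Let L and S be the control amounts of the two transcripts. After transfection they become xL and yS, where x and y are fold changes. The new ratio is therefore (L/S) × (x/y).

The long-form assay supplies x = 0.25 and says nothing about y. Answering "one to four" silently sets y to 1 because the short form lacks the siRNA site. Yet for this gene in these cells, an siRNA matching one isoform can reproducibly raise or lower the other, almost always by less than the target changes.

To see the consequence, try two hypothetical values. If y were 1.5, the ratio would be 0.25/1.5, or one to six. If y were 0.5, it would be one to two. The long form falls relative to the short in both cases, with an identical qPCR reading, but one culture has gained short transcript and the other has lost it. Either change might affect survival. Hence y must be measured for every siRNA.

1. Transfect at least two long-form siRNAs separately, with mock and non-targeting controls, at 20 nM. Do this three times independently.
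2. At 48 hours, assay each expressed isoform, a shared region and a stable reference in technical triplicate.
3. Subtract the reference Ct from each assay's Ct, then subtract the same difference for the non-targeting control. With near-doubling per cycle, this ΔΔCt gives a fold change of 2^(−ΔΔCt).
4. Calculate x/y for each siRNA. If these two forms account for the gene's mRNA, the shared assay should change by about (xL + yS)/(L + S).

The algebra does not explain why y moves, and the cause is unknown. A shift common to all siRNAs suggests a response to target loss and makes rescue worth trying before you assign function. Differing shifts suggest off-target effects, for which a lower dose or seed-matched controls are first attempts.

If y lies within control variation, conclude that mRNA knockdown was selective under these conditions. If y is as low as x, conclude that the whole gene was knocked down. Otherwise, report the measured, skewed ratio and keep the short form as a possible cause of the survival difference.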